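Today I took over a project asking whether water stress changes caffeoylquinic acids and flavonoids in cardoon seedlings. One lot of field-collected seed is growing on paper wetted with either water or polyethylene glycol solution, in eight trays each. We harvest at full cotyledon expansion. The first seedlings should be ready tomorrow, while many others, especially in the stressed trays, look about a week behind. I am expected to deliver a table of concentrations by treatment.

The stressed trays have more laggards, and that worries me. If slow seedlings are naturally richer in a compound, a combined sample would suggest that stress induced it even if neither group's concentration changed. The gap between fast and slow seedlings could exceed the treatment effect, and each could respond in its own way.

Before cutting anything, I will fix two harvest windows and label two tubes per tray. Both cohorts get the same stage criterion and the same organs sampled, but are counted, weighed, dried and extracted apart. For each compound and class, I will model stress, cohort and their interaction, treating tray as random. My table will show the stress effect for each cohort beside its share of the harvest.

I can still reconstruct a tray value from the early and late concentrations, E and L, as (1 − w)E + wL, where w is the late proportion of dry mass. Repeating that with the control's w reveals the mixture's contribution.

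I know of only limited evidence, in melon, so these separate extracts will be my check on whether cardoon needs this.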